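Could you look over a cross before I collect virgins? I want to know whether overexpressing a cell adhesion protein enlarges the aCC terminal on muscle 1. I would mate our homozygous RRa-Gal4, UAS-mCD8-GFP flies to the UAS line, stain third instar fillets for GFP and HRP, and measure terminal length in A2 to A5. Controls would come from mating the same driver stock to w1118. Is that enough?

Yes. Outcrossing this stock causes trouble when the target is third instar RP2, which generally takes two copies of the driver-GFP chromosome to label and may be barely targeted with one. RP2 results differ between labs, so anyone studying that cell should compare both dosages in their own stock. You are measuring aCC, however, and one copy is enough to label and manipulate it. Your w1118 control also matches the driver and reporter dosage. Set up both crosses as written, rear them together, and measure the terminals on muscle 1.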